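A fluorescent reporter is meant to show which cultured neurons have been silenced by an enzyme expressed alongside it. But the enzyme works in amounts so small that the reporter can be invisible. Count only glowing terminals as silenced, and you file the weak expressers among your active controls. A sign that marks typical cases has been mistaken for one that marks them all.

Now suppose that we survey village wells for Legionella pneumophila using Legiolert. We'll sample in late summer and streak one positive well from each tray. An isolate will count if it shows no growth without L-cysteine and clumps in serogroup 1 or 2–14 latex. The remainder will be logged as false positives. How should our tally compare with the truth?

Again, an outward sign decides membership, so real members without it land in the wrong pile. Our two tests are the glow, and the false-positive log is the contaminated control group. Expect any such error to push the tally down, leaving some affected villages reassured. The neuroscientist can prepare separate, clean controls, but we have to identify what we rejected.

You might hope that one test would catch the other's mistakes. Here is something no analogy could tell you: some environmental L. pneumophila fail both. They grow slowly and sparsely without cysteine, even after subculture, and neither latex recognises them. We don't know why, or how widespread they are.

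So when typical colonies show that pattern, write "presumptive L. pneumophila". Then run mip qPCR on the well fluid, or duplicate MALDI-MS with at least one score above 2.00. Call the tray false only if its other positive wells, and any positive dilutions, also fail species identification.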